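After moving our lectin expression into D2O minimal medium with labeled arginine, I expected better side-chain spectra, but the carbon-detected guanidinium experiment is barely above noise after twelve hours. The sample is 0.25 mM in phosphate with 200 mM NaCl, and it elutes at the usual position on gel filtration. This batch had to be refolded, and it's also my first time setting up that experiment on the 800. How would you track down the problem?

I'd suspect the setup first, so test it on 10 to 50 mM of the same labeled arginine in your buffer, which should give a strong signal in minutes. Normal gel filtration makes gross aggregation unlikely. Check that the label includes both 13C and 15N, since the usual Cζ to Nε experiment needs both, and carbon-only arginine won't work even with 15N ammonium in the medium.

Center carbon near 159 ppm and nitrogen near 85 ppm for Nε, or 71 ppm for Nη, and set the transfers for a coupling of about 20 Hz. Inherited backbone offsets can put selective pulses completely off target. Calibrate the pulses and check decoupling. In D2O buffer, you need a carbon-start version, ideally with deuterium decoupling, because the guanidinium protons exchange away regardless of the growth medium.

If the standard works, sensitivity is the next suspect. At 0.25 mM, carbon detection is marginal even on a cryoprobe, particularly one optimized for protons. Cζ relaxes slowly, so try a recycle delay of 3 to 4 seconds for a carbon-start sequence, and its shift anisotropy broadens lines at 800 MHz, especially in an oligomeric lectin. Aim for 0.5 to 1 mM, 50 to 100 mM salt and a warmer sample if tolerated. Doubling the concentration saves fourfold in time, and a carbon-optimized cryoprobe at 600 MHz may do better. Protonated arginine also stays largely protonated in D2O cultures, so deuteration may have helped less than you expected.

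Before another overnight run, check incorporation by peptide MS, which is easier to interpret than intact mass with deuterium present. Ordinary E. coli in H2O can label poorly below about 80 mg/L arginine, and slow D2O growth can exhaust the label. That threshold varies and may not carry over to D2O, so if incorporation is low, test small cultures from 40 to 200 mg/L, added an hour before induction, and use the lowest dose on the plateau. Compare a 1D proton spectrum and sugar binding with an earlier batch to check the refolding, and restore any required metals.

If carbon detection remains too weak, use a proton-detected Hε to Nε HSQC in H2O near pH 6.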